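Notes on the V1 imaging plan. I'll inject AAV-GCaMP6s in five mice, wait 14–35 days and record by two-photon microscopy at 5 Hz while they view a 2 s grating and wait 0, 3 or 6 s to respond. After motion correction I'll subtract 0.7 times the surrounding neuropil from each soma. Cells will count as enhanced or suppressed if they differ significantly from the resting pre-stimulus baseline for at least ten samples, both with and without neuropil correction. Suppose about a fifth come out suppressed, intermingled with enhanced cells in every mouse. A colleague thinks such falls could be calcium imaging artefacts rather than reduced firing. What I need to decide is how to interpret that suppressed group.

Your signal starts with spikes admitting calcium, which binds GCaMP6s and clears over a second or two. A cell active at rest therefore dims when its firing falls, and ten samples span two seconds, long enough to see that. Silent cells have little signal to lose, so this step tends to hide suppression.

The photons must then leave the tissue and land in your somatic region. Dilating vessels can absorb some, and axial movement can shift a soma out of focus despite motion correction. However, absorption usually causes small changes shared by neighbours, while movement would need to be sustained and consistently timed to the task in all five mice. Neither is a likely explanation for a fifth of cells dimming among brightening neighbours.

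Finally, subtracting a rising neuropil signal could manufacture a dip, but that dip would be absent from the uncorrected trace. Conversely, a dip inherited from dimming neuropil should largely disappear after correction. Requiring both tests addresses the strongest form of your colleague's objection.

I would interpret the group as neurons whose activity really falls below its pre-stimulus level during the task. The fraction is probably conservative, and the imaging does not tell you how many spikes are lost or whether the cause is increased inhibition or reduced excitation.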